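A natural transfer RNA carries small chemical modifications that a laboratory transcript lacks. Mix the two kinds in a protein synthesis reaction and, probably thanks to those modifications, the natural one can seize codons intended for the transcript. Notice that the loser is functional. It performs poorly because something else occupies what it needs, and that can happen wherever a supply is shared.

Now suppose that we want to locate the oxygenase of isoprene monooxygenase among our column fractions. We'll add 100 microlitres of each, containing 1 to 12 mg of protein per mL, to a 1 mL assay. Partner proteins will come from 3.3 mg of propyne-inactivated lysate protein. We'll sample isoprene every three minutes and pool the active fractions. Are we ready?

Look for the shared supply. The partners are our codons, and the oxygenase molecules are the contestants. There is no stronger species to replace this time, so we must control their number. Excess oxygenase actually lowers the total rate, probably by tying up partners. Our richest fraction delivers 0.36 mg per mg of lysate protein, and 0.25 can already fail. We might keep the shoulders and throw away the peak.

So dose by mass. Start each fraction near 0.1 mg per mg, which is 0.33 mg, and try a quarter, half and twice that before rejecting any.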